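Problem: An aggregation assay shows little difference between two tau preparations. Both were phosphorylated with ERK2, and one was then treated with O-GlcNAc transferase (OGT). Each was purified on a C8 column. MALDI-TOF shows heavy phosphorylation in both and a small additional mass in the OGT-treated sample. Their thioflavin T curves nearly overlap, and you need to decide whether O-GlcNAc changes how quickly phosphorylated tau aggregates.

C8 enriches O-GlcNAcylated tau before phosphorylation, but not detectably afterward. Your sample therefore probably retains its crude sugar occupancy, which could hide an effect on aggregation.

Remedy: Remake it before drawing conclusions. Glycosylate unmodified tau, collect narrow C8 fractions, and keep those with the greatest mass gain. Desalt, reglycosylate and refractionate the rest. Then treat the combined enriched pools and a sugar-free control with ERK2. You forgo only a modest boost in glycosylation, and the sugar barely changes total phosphorylation. Confirm comparable phosphate counts, then repeat the assay.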